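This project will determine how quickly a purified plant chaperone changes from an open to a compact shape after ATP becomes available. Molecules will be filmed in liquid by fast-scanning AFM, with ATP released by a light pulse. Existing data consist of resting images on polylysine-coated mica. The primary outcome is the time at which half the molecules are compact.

Timing will be estimated on the least adhesive surface that allows imaging, because firm attachment could delay closure. We will begin with uncoated mica exposed to 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes and then rinsed. Mobile molecules will remain in the analysis. Each will be located and scored frame by frame, and about ten per time point will be aligned and averaged to recover shape. Since this approach rests on P2X4 and may not transfer, polylysine will be run alongside with matching buffer and ATP release, and analyzed separately.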